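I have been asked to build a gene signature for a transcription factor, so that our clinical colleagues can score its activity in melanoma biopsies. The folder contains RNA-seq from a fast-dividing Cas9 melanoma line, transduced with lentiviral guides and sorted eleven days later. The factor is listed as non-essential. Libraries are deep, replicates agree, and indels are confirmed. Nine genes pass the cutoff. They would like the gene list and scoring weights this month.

I need RNA from around day 4 before I fit any weights. A dividing pool can show hundreds of changes on days 3–5 and lose them by day 7, so these nine genes could be a poor remnant. Functional cells might have taken over, or the nulls might have adapted. Clean libraries and a non-essential label exclude neither.

Sorting leaves a mixture, too. The pooled fold change is roughly 1 − f + fr, where f is the null fraction and r is the change in null cells. A gene falling to a quarter reads as 0.70 of control at f = 0.4, and about 0.93 at f = 0.1.

The evidence for fading is narrow and findings elsewhere conflict, so I will test it in our line.

1. I will request a pilot on days 2, 3, 4, 5 and 7, each with its own controls. A stable protein could push the window later.
2. At every harvest, I will measure frameshifts, protein loss and the guide-positive fraction, normalising that fraction to a parallel culture lacking Cas9.
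3. I will take the earliest reproducible response, before cells drop out. If we cannot run a pilot, I will use day 4, or day 2 should the factor prove essential here.
4. The main experiment gets three separate guides, eight replicates of a few hundred sorted cells, and both non-targeting and safe-locus cutting controls. I will accept FDR below 0.1 and absolute log2 fold change above 0.2.
5. I will require fold changes to correlate across guides, adjacent days and an independent transduction.

If the signal wanes along with frameshifts, I will suspect selection. Waning despite continued protein loss would suggest compensation.

Then I can build the score, remembering that even early genes may be indirect. Today I will tell the clinicians that the existing list is inconclusive because it may have missed an earlier response.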